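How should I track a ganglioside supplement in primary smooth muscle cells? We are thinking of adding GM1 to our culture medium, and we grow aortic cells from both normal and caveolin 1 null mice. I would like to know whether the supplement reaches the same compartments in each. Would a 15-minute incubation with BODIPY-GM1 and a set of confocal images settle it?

The pattern in your images will develop as lipid enters, gets sorted and either moves on or stays put. Fifteen minutes captures mainly the start of that process, while a supplement is present much longer. In some immortalized mouse embryonic fibroblasts, caveolin 1 nulls match wild type at that point, then accumulate GM1 in late endosomes or lysosomes with hours of exposure. Reports from different groups conflict, and smooth muscle may behave differently, so do a small trial.

Put 5 µM albumin-complexed BODIPY-GM1 on both cultures for 3 hours at 37 °C. Wash, leave them in probe-free medium for 1 hour at 37 °C, and image live with 20 nM LysoTracker Deep Red. Have someone unaware of genotype measure the proportion of BODIPY signal overlapping it. Keep your short incubation, plus binding on ice, to check that labeling is comparable.

If only the long exposure gives extra overlap in nulls, use that schedule, and compare lysosomal inclusions with and without unlabeled GM1 using Nile red and LysoTracker before adopting the supplement.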